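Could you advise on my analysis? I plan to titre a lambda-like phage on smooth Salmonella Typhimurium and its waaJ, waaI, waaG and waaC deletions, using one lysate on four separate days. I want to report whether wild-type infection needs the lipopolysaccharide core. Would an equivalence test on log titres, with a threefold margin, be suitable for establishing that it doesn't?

Consider first what equal endpoints mean after a part has been removed. Either the part was idle, or something else sustained the result. The protein vinculin illustrates this: two contacts keep it inactive, so loosening one can leave an assay unchanged even though that contact is real.

In your mutants, the backup could be OmpC or another membrane protein, made accessible because every one of those truncations also eliminates O-antigen. You might demonstrate equivalence beautifully for a phage that cannot infect smooth cells without a particular core sugar.

Your main contrast needs to keep O-antigen constant. Add ΔwaaB, which removes only the branch galactose, check that its O-antigen ladder is normal, and compare it and its complement with wild type. Divide truncation titres by those on rough ΔwaaL instead. For every strain, however well it plaques, also report the adsorbed fraction, 1 − (supernatant titre / cell-free control titre). Equivalence for ΔwaaB would clear that galactose alone, while resistance reversed by complementation would establish a core requirement.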